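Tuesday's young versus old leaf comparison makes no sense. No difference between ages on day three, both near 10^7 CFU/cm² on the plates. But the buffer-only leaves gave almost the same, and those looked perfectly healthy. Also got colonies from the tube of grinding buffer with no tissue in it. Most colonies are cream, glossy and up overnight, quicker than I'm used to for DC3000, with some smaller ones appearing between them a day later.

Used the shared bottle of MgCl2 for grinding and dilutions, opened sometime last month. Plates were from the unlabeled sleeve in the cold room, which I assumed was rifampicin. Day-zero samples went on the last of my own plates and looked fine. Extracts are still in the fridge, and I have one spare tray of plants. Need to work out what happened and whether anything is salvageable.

My best bet is contaminated MgCl2 plus plates without working rifampicin. The tissue-free blank implicates the buffer, and overnight colonies are too fast for DC3000, which may be the smaller, later ones. Tuesday's counts are unusable.

- Today I'll spread old and fresh MgCl2 on the suspect plates and fresh King's B with rifampicin (50 µg/mL), streaking DC3000 alongside. Overnight growth from only the old buffer on only the suspect plates would confirm both faults.
- I'll replate the extracts, including mocks, on fresh rifampicin using sterile diluent, and count after two days at 28°C. Clean mocks would give me a provisional comparison, since storage can shift counts.
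- Once the blanks are clean, I'll repeat with the spare tray. Wild-type DC3000 can mask leaf age differences in Arabidopsis, probably because its coronatine dampens salicylic acid defenses. That may not hold everywhere, so I'll check by infiltrating a coronatine-deficient mutant alongside.

Meanwhile, I'll pull the shared bottle and warn its other users.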